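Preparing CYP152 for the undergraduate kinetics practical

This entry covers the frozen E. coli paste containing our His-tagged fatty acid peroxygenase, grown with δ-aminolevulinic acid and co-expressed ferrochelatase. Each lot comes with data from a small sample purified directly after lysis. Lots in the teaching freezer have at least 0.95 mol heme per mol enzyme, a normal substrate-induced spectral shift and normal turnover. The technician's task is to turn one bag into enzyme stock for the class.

The lot figures come from dividing heme, measured by pyridine hemochromagen, by enzyme, measured by Bradford. When expression outruns heme loading, that ratio can be near one half, and a 16-hour hemin treatment of the lysate is worthwhile. These lots are already essentially full, so use the ordinary same-day procedure.

1. Disrupt the paste in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0. The imidazole limits binding of host proteins.
2. Centrifuge, add polyethylenimine to 0.1% (v/v), and centrifuge again. This removes debris and nucleic acids that would foul the resin.
3. Proceed straight to Ni-NTA, since there is almost no apoprotein to recover by waiting.
4. Rinse with 50 mM imidazole to shed weak binders, then release the enzyme with 250 mM.
5. Exchange into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5, because imidazole can coordinate the heme iron and disturb assays.
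6. Compare the spectrum and turnover with the lot sheet to confirm that the enzyme survived handling.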